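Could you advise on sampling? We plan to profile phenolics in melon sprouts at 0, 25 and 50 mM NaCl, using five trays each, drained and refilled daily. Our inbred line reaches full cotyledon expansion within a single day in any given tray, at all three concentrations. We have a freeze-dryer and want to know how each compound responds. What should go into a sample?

Most people would worry about evaporation concentrating the salt, but your daily replacement takes care of that.

I would ask instead whether one extract can represent many individuals. When a sample contains distinct groups, an unresponsive group can dilute another's change, and an opposing group can cancel it. With unevenly germinating melon, sprouts reaching the same stage a week apart can differ in phenolics more than salt treatments do, and respond differently too.

That requires early and late cohorts within a tray, however, and your sprouts arrive together. Harvest each tray at full cotyledon expansion and pool its sprouts, taking the same organs throughout. Freeze-dry and grind them, extract about 0.1 g, and compare the concentrations with five replicates per treatment.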